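Shine 295 nm light on a protein, and supposedly only tryptophan answers. Yet near pH 8, some proteins still glow with every tryptophan removed, probably through ionized tyrosines. Mix that glow with a buried tryptophan's spectrum, and you may decide that the residue faces water.

Now think of testing plant flavonols against red fluorescent parasites inside host cells. Some compounds add light as the dose rises, probably by lingering in the cells and fluorescing, and you count survivors that aren't there. Neither detector can tell who sent a photon.

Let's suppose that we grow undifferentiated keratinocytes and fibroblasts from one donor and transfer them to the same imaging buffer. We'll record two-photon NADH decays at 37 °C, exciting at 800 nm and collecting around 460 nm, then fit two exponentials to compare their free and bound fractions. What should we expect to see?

Notice that we're comparing materials of different composition through a single optical window. Whichever contains an additional emitter will seem to have a different target. Our counterpart to those tyrosines and flavonols is keratin, which fibroblasts lack. It happens to emit in NADH's band with a lifetime near 1.5 ns. So expect mean lifetimes around 1.5 ns in keratinocytes, against 0.5–1 ns in fibroblasts. The fits may look beautiful, and you'll be tempted to announce that keratinocytes bind far more NADH.

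But keratin is passing for bound NADH, and you can't reliably mask it out, because it overlaps the mitochondria. Its interference takes off at about 780 nm, so tune to 720–750 nm. Sweep both cell types from 725 to 810 nm, and pick a wavelength before the keratinocytes start climbing. Some keratin signal persists even there. Before naming the amplitudes, knock down keratin 5 or 14, confirm depletion by immunoblot, and look for a shorter lifetime than in non-targeting controls.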